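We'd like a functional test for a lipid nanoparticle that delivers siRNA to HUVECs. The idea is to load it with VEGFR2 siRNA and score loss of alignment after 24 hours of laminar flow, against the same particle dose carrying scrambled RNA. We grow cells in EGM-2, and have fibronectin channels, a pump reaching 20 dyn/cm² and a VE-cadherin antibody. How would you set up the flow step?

Lipid toxicity could alter cell shape, but your dose-matched scrambled particles account for that.

The weaker link is that you're judging a tool by a downstream consequence of hitting its target. That works only under conditions where the target is needed. Elsewhere, complete success looks just like failure. Here the relevant condition is the flow medium. If you default to EBM-2, the base of your EGM-2, you could silence VEGFR2 well, see normal alignment and discard a good particle.

In EBM-2 with 2% serum, HUVECs align and elongate despite VEGFR2 knockdown, even though flow activates the receptor there. In M199, knockdown impairs both responses, whether or not growth supplements are present. This is unexplained and rests on one laboratory's work, so confirm it with a conventional transfection alongside your particles.

Seed 100,000 cells/cm² and grow them for 48 hours in EGM-2. Four hours before flow, change to M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Include Tie-2 knockdown as a positive control, since it suppresses alignment in either base, and shear everything in that M199 recipe at 12 dyn/cm².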